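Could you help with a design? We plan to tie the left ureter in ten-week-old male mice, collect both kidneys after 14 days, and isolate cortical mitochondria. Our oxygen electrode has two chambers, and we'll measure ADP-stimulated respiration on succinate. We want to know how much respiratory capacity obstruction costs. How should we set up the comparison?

Your handiest baseline, the right kidney, lives inside the animal you're injuring. Whenever a baseline moves along with the thing being measured, subtracting it erases the movement they share. Ecologists meet this when they infer diet from the nitrogen isotope gap between two amino acids. In plants that feed on fungi, the supposedly fixed one grows heavier too, probably through the plant's own metabolism, so the plants look self-feeding.

Your right kidney will filter more and receive the same circulating signals as the left. After 14 days its mitochondria can be substantially impaired, with succinate respiration roughly halved. You would underestimate the loss, and might read two damaged kidneys as no effect.

So include sham-operated mice, also collected on day 14. Process sham, right and obstructed kidneys together at equal protein concentration, testing both succinate plus rotenone and pyruvate plus malate. Estimate all three contrasts with confidence intervals, pairing kidneys from the same mouse, and report obstructed minus sham as the cost of obstruction.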